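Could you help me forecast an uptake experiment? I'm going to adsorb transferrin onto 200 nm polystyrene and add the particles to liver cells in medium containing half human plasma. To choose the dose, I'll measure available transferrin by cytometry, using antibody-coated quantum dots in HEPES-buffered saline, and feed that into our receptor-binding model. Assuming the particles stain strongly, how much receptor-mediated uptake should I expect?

Strong staining in saline won't tell you the uptake. Expect the probe's signal in 50% plasma to be about five to twenty times lower, even with free transferrin removed. The receptor may behave differently from the probe, so that factor can't simply go into your model. Here is what I would do.

First, titrate the probe in saline and in 50% transferrin-depleted plasma for an hour at 37 °C with mixing. Exclude free dots by scatter threshold, and raise the particles from 0.5 mg/mL if needed to clear background. Keep that concentration fixed, because events sum many particles. Compare unwashed plateaus against probe-only blanks.

Next, investigate any drop at matched concentration. Expose one aliquot to depleted plasma for an hour, wash it and label in saline. Low signal suggests epitope loss or lasting coverage, which is possible here because these particles gain firmly bound plasma proteins. Label another in saline, wash it and read in depleted plasma. Low signal there suggests optical interference or probe detachment.

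Finally, measure receptor binding or uptake directly in your plasma-containing medium, and set the dose from that pilot.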